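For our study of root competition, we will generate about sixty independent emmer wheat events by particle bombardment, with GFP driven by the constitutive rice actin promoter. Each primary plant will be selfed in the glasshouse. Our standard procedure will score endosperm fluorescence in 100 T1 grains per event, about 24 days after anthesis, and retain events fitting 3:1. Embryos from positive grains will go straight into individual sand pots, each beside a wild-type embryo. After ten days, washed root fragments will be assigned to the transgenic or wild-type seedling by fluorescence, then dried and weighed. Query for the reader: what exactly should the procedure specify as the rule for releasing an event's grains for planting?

The segregation screen is adequate for its limited purpose. With 100 grains, a single locus gives 75 positives with a standard deviation of about four, whereas two unlinked loci give about 94. These are readily separated, and losing one good event in twenty by chance is affordable. Emmer's tetraploidy does not disturb this, because inheritance is disomic. Embryo and endosperm also almost always agree on whether the transgene is present.

The weak step is treating endosperm expression as evidence of root expression. Bombardment often puts multiple, rearranged copies at one locus, which can segregate perfectly while being silenced or patchy in the seedling. A constitutive promoter does not prevent that. Positive endosperm is a thick tissue that has accumulated protein for weeks, whereas a fine lateral root is thin, days old and autofluorescent. Two thirds of positive embryos will also be hemizygous, and the homozygotes may be more prone to silencing.

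Any resulting error runs in one direction, because every dark transgenic fragment is credited to its competitor. If both seedlings make equal root mass and a tenth of the transgenic mass is missed, the result is 45:55, an apparent 22% wild-type advantage. Nothing in the mixed pot would expose the mistake.

Roots of known origin would expose it. Twenty seedlings give nearly a 90% chance of catching a failure affecting one plant in ten. The test takes ten days, during which the remaining grains age, so later tillers should supply the experimental embryos.

Release an event only if it fits 3:1 and passes a root test. Grow twenty embryos from positive grains alone in sand for ten days, then wash, fragment and score their roots blind alongside wild-type roots. Require at least 98% of each genotype's dry mass to be correctly assigned, with no dark or patchy transgenic seedling. Root silencing is a risk of unknown frequency here, but I am confident endosperm scoring cannot exclude it.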